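Dear student,

Seeing both brisk beat frequency and substantial moving area in a video of airway cilia, a hurried reader would pronounce the tissue alive. Most of it may be dead. Both numbers derive from the same pixel changes, which drifting debris possibly supplies.

Several antibodies can also pick out one wrong protein band on a blot, probably because they target overlapping regions and stick to the same bystander. In both cases, the second opinion inherits the weakness of the first. Keep that in mind for your thesis.

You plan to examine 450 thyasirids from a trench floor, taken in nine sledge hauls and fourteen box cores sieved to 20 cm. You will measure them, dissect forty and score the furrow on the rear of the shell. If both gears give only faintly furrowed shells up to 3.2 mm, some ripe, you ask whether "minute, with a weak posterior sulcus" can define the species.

Sledge and corer would be your two agreeing readouts. They work differently, but neither searches much deep sediment, so both can miss large individuals, possibly buried, rare or clustered ones. The furrow can strengthen with growth, so both halves of your definition could be wrong.

You could conclude that these clams mature small, but not that they stay small or keep that shape. Seek trawl samples that dug deeply and landed abundant mud, and link any large shells to yours by larval shell or DNA. Failing that, give ripe size separately and write: "To 3.2 mm in the material examined. Larger individuals may have been missed, and full-grown size and shell form are unconfirmed."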